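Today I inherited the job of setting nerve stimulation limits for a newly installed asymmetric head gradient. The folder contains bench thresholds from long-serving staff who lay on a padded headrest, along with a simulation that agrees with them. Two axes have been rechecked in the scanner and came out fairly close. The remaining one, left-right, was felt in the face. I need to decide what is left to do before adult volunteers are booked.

Those two axes and the simulation cannot vouch for left-right, whose scanner threshold could be far lower. It rises especially fast with age and footward displacement, perhaps 20 mT/m per centimeter, so older staff lying slightly too far out would inflate it. I will measure it in the scanner on 20–30 people of the intended ages, including young adults, using the real RF coil and confirming the deepest insertion on localizers. That slope comes from just one coil, so I will also test 2 and 4 cm footward.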